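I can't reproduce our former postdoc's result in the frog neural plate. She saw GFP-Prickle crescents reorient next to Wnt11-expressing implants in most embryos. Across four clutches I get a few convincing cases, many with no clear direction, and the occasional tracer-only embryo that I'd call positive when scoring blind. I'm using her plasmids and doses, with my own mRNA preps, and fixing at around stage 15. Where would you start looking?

I'd start with the GFP-Prickle signal itself. Directionless embryos together with positive controls of the tracer-only kind suggest a noisy readout, and the same nominal dose from a new mRNA prep can give quite different expression.

1. Check reporter level first. Excess Prickle fills the cortex or forms puncta, hiding crescents. Try a quarter, half and the full dose, and look for clean anterior crescents without implants. Check whether she co-injected Vangl2, which helps recruit Prickle into them. Aim for scattered labelled cells, since you can't assign a shared bright border to either neighbour.

2. Your Wnt11 may be weak. Check template linearisation, transcript integrity on a gel, and whether your capping method matches hers. Test activity by injecting dorsally and looking for impaired axis elongation, ideally beside one of her aliquots. Remake it if it underperforms.

3. Implant position may differ. Normal anterior crescents can look like a response whenever the predicted direction matches the body axis, which could explain your tracer-only positives. Place implants laterally so that reorientation is roughly perpendicular to normal polarity, and measure angles relative to both axis and implant.

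4. Timing may be off. Around stage 15, folding complicates imaging and endogenous polarity may compete with the implant. Match her implantation stage and temperature, and fix siblings at stages 13, 14 and 15.

The quickest discriminator is already in your images. If cells far from the implant lack clear anterior crescents, fix the reporter. If they are well polarised and nearby cells ignore a lateral implant, suspect Wnt11 activity or timing.

Before injecting again, mix her raw images with yours and score them all blind. If hers also look ambiguous, the difference lies in scoring or exclusions, so ask which embryos she discarded. If hers hold up, compare old and new mRNA within one clutch, or ask her to watch you do a round.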